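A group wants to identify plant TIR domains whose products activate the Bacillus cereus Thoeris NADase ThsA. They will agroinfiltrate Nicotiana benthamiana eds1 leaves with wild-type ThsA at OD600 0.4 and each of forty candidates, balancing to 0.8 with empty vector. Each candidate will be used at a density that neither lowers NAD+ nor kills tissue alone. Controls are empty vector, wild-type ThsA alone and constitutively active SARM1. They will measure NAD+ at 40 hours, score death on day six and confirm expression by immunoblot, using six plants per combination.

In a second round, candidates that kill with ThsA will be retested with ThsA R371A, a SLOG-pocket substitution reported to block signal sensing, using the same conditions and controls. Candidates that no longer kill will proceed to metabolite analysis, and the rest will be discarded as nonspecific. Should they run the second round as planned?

The second round rests on a sound prediction: if a candidate's product activates ThsA through the SLOG pocket, disabling that pocket should prevent death. Several other causes of death are already addressed. The eds1 background removes the main route by which plant TIR signals kill, each candidate is used at a density that is harmless alone, and total bacterial load is constant. SARM1 shows that the leaves respond to NAD+ depletion, while immunoblots would expose an apparent rescue caused by an unstable mutant.

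What does R371A do in a leaf by itself? Repeating the same controls tests only wild-type ThsA alone, so OD600 0.4 will have been shown to be tolerable only for that protein. The mutant retains its NADase domain, and the substitution lies in the domain that regulates it. A change there could block sensing while also loosening restraint on the enzyme, altering its assembly or increasing its accumulation. A report that it cannot sense the signal does not establish its background activity over six days of plant expression.

If that background is enough to kill, every second-round combination will die, including those containing true activators. The rule would then discard all of them as nonspecific. Empty vector and wild-type ThsA would still look healthy, SARM1 would still kill, and the blots could look normal. Even the NAD+ measurements would not identify the cause, because every sample containing the mutant would also contain a candidate. Uniform failure might raise suspicion, but partial toxicity could give a believable mixture of retained and rejected candidates.

The mutant may prove harmless, and the facts do not say how likely that is. Finding out takes only a few extra infiltrations, whereas a mistake could cost the screen its real hits. The group should first test R371A with empty vector for NAD+ loss and death, alongside round one. Round two should proceed only at a density where the mutant is expressed and harmless alone, and where wild-type ThsA still supports candidate-dependent killing.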